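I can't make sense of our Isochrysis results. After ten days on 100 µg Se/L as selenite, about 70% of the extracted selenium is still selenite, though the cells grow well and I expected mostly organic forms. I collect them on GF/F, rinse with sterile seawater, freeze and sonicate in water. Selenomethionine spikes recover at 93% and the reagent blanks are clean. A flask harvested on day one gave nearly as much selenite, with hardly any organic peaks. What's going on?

Most likely, much of that selenite was never inside the cells, and I'd switch to centrifuging with phosphate washes. A nearly full-sized signal on day one, before organic forms have built up, suggests medium retained in the filter or selenite bound to cell surfaces and iron precipitates. Reagent blanks wouldn't reveal either.

Centrifuge at about 2,000 g for five to ten minutes and gently resuspend three times in cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5, changing tubes for the last wash. Phosphate removes selenite that plain rinses leave behind, probably by competing for surface sites. Don't add it to seawater, where calcium and magnesium precipitate it. Keep the washes isotonic, since Isochrysis bursts easily. If you must filter, use 1 to 2 µm polycarbonate under low vacuum.

Check this suits Isochrysis by comparing cell extracts after one, two and three washes, with and without phosphate. Selenite should fall toward a plateau while organic peaks hold steady. If both fall, suspect leakage or cell loss.

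To locate the carryover, incubate cell-free medium with the same selenite dose for a day, then filter the same volume, rinse and extract as usual. Alongside it, dose an unexposed culture and harvest immediately. A similar selenite peak without cells implicates the filter or precipitates, while a peak only with cells suggests surface binding or medium trapped among them. Just 0.1 mL of retained medium carries 10 ng of selenium, so compare that with your peak. Precipitates also pellet with the cells, so try an oxalate-EDTA wash if the cell-free control stays high.

Your extraction probably exaggerates selenite's share, too. Water releases little of the protein-bound selenium as measurable peaks, and the 93% spike recovery only shows that free selenomethionine survives the procedure. The cells could still contain mostly organic selenium.

Split the washed biomass between total selenium, your water extraction and a protease digest. For the digest, sonicate about 20 mg dry weight in 3 mL of 30 mM Tris, pH 7.5, and incubate with 5 to 10 mg protease XIV overnight at 37 °C. Express each species against total cell selenium. If selenite still dominates and the controls are clean, it may be a real intracellular pool, though resisting washes doesn't prove that.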